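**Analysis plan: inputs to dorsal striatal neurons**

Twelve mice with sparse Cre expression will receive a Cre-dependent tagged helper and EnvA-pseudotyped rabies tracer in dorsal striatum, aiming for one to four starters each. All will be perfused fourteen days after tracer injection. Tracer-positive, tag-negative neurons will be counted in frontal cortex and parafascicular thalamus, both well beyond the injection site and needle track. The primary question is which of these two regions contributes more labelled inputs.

Cre-independent TVA leak can produce false inputs around a helper injection. It calls for subtracting matched no-Cre counts when a sparse local population enters the comparison. Here both counted regions are distant, and leaky cells apparently make too little glycoprotein to pass tracer to them. We will therefore use the counts without subtraction. For each mouse, we will calculate cortical cells divided by cortical plus thalamic cells, then report the mean with an interval bootstrapped over animals. A share above one half will indicate more labelled cortical than thalamic inputs.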